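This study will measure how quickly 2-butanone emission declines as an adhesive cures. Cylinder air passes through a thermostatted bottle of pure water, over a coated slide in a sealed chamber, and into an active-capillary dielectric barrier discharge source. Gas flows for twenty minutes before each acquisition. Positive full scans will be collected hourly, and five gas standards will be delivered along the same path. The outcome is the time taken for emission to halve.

Quantitation will use intact protonated butanone at m/z 73 and its hydrate at 91. Extensive fragmentation without collision energy is a concern when carrier gas holds only a few ppm of water, because m/z 29, probably N₂H⁺, can then become the proton donor. Here all the air passes through water first, so protonated water and its clusters will ionise the ketone gently.

We will therefore subtract blanks, sum the two signals, and convert them to concentration using the standards. Concentration multiplied by flow gives the emission rate, from which we will read the halving time.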